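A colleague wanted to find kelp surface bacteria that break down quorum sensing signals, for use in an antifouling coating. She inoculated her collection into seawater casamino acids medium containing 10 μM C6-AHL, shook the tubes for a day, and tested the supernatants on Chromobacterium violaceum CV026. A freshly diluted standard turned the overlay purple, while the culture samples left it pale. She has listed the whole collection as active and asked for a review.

Repeat the screen with the cells transferred to phosphate-buffered saline (PBS). Seawater casamino acids medium can eliminate the halo even when sterile, which a fresh standard cannot reveal, so the present list is unsupported. Grow the isolates as before, spin down 0.5 mL of each, remove all the medium, and wash once. Resuspend in 0.5 mL of PBS with 10 μM C6-AHL and shake at 30°C for up to 24 hours. Count pale wells as candidates only if AHL incubated alongside in cell-free PBS still turns the overlay clearly purple.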